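A crystallographer naturally assumes that a purified dimer stays a dimer in the refrigerator. Yet some proteins drift back into a mixture of single and paired molecules within days, and stop crystallising. In general, a sample can stay pure and cold while its molecules change partners.

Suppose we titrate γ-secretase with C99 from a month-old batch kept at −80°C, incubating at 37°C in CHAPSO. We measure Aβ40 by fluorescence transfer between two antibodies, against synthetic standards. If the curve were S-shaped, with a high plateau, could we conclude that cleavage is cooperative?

Here too, a self-associating protein has time to rearrange, so what is used may differ from what was prepared.

| Crystallography | Titration |
|---|---|
| Refrigerated dimer | Frozen C99 |
| Changed pairing | Possible aggregation |
| Lost crystals | Distorted low points |

With AlphaScreen beads, frozen C99 can give lags and steps despite a high plateau, probably because aggregates bring the beads together. Antibody pairs might be misled similarly, though that is only a suspicion. The cooperativity could therefore be false.

The crystallographer screens each form straight after separating it, and you should likewise repeat the curve with C99 used immediately after purification. Linear synthetic standards cannot clear a batch, so serially dilute real low-substrate reactions. Consider cooperativity only if they dilute proportionally and the shape recurs with fresh substrate.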